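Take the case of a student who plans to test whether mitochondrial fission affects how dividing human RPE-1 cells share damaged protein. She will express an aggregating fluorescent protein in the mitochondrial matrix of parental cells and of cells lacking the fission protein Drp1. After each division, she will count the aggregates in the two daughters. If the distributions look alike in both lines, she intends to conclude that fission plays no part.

Question 1. Why would similar distributions be insufficient?

Removing a fission protein can change mitochondrial shape as well as stop division. In BY4741 budding yeast, deleting the Drp1 counterpart DNM1 leaves aggregates of the matrix reporter mitoFluc mainly in mitochondrial nets, and fewer buds inherit them. Deleting the fusion gene FZO1 too keeps mitochondria tubular, and more buds inherit aggregates than in wild type. Thus two yeast strains without fission give opposite answers. This is not established for human cells, but if something similar occurs, her knockout alone could mislead her.

Question 2. What should she do, and in what order?

She should first image the reporter with a mitochondrial marker in both lines, including dividing cells. She should record whether mitochondria form tubules or nets, where aggregates sit, and how many each daughter receives.

If the knockout stays tubular, she can use it as planned. If nets form, she should withhold her conclusion, especially if sharing looks normal. The first thing to try is then to disable outer membrane fusion in the knockout by removing the mitofusins, the human counterparts of Fzo1. She must image that line to see whether it actually avoids nets before relying on it.

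She should score all lines by the same rule, including divisions in which one daughter gets nothing. She should then compare cells that began with equal aggregate counts, because in the yeast system inheritance rises with number.

Question 3. How should she report a change seen only in the line lacking both activities?

Such a change could mean that nets had concealed a defect, or that disabling fusion caused one, so she cannot credit it to fission alone. She should show the Drp1 knockout, which is the only line missing just a fission gene, beside the parental and combined lines. She should describe the change as the effect of losing fission and fusion together.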